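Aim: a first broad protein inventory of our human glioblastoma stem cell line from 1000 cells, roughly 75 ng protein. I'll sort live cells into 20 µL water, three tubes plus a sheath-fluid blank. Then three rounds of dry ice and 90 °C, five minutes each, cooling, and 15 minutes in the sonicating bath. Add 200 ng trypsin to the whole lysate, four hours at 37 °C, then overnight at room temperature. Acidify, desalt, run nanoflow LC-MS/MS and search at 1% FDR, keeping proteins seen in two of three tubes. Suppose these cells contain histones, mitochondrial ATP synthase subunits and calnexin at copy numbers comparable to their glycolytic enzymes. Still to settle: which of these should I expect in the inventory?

Water is a poor solvent for chromatin and membrane proteins, so a cytosolic bias is the natural concern. It would be serious if the lysate were cleared and the pellet discarded. Here everything stays in the tube. Freezing, heating and sonication break organelles, shear DNA and unfold proteins, and trypsin can release soluble peptides from aggregates and membrane fragments. Calnexin has a large luminal domain, and the alpha and beta subunits of ATP synthase lie outside the bilayer. At glycolytic enzyme abundance, roughly a million copies per cell, 1000 cells supply about one or two femtomoles of each. Even a tenfold loss should leave enough for a sensitive nanoflow instrument.

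Trypsin itself is present at nearly three times the sample mass. It will contribute autolysis peaks and cut lysine- and arginine-rich histone tails into pieces too small to retain during desalting. However, the excess also drives digestion at this low concentration and probably reduces adsorption of sample to the tube. Histone cores still yield several good peptides, so the cost is mainly coverage.

Water also provides no buffering, leaving pH to the cells, roughly one to a few microlitres of sheath fluid, and the enzyme's solvent. Buffered saline sheath should keep the mixture near neutrality, where this much trypsin works adequately. An appreciable volume of acidic trypsin stock could overwhelm it, so the working dilution is best made in ammonium bicarbonate.

All three groups should appear in the inventory alongside the glycolytic enzymes and pass the two-of-three rule: core histones, ATP synthase subunits, especially alpha and beta, and calnexin. The likely gaps are histone tails, distinctions between closely related histone variants, and small, very hydrophobic ATP synthase components such as subunit c.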